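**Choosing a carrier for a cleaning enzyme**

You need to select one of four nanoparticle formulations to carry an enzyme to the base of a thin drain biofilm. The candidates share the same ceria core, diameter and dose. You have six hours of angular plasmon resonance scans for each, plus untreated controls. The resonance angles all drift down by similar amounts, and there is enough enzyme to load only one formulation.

Biofilm loosening can pull the angle down for about eight hours even while particles reach the base, whereas their scattering makes the dip shallower early on. Base your choice on that change in depth. Fit the minimum reflectivity of each unscaled scan, subtract its value at injection, and then subtract the control's change. Shortlist the carrier with the largest, fastest sustained rise beyond replicate variation. Do not break ties with the waveguide feature, which can vanish. Before committing enzyme, check particle depth by confocal microscopy, since validation is limited and restructuring also lifts the minimum.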